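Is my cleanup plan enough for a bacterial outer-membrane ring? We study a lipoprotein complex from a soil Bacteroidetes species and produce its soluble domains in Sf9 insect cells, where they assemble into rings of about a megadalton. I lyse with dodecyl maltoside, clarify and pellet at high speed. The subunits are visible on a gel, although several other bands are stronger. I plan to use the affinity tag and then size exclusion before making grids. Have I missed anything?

Your plan is the right one, and the deciding detail is the expression host.

An extra step can be worthwhile when such complexes are extracted from Gram-negative cells. There, pieces of peptidoglycan seem able to survive lysozyme treatment of intact bacteria and keep OmpA-like proteins clustered, so that they sediment with the target. The remedy is to digest the detergent-extracted, resuspended pellet with lysozyme and EDTA at 37 °C and then spin it down again.

Sf9 cells contain no peptidoglycan, whatever the origin of the genes they express. Your extra bands are most likely host proteins from ribosomes and other large assemblies, which are normal in a crude pellet. Adding lysozyme would simply give you another protein to remove.

Resuspend gently, spin out insoluble material, bind the sample to the affinity resin, wash and elute. Then run a size-exclusion column suited to megadalton particles. Check the peak on a gel and by negative staining, and confirm the main bands by mass spectrometry, since host proteins can match your subunits in size.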